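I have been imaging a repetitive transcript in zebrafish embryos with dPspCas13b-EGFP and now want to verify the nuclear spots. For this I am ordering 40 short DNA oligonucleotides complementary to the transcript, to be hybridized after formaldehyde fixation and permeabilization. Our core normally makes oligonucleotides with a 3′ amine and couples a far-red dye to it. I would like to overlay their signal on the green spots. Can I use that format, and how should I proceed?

The usual approach is to put the dye on whichever end is convenient, and its flaw appears when the molecule is a Cas13 guide. The protein has to recognize the guide's direct repeat, and a dye on that 3′ end can eliminate dPspCas13b labeling. Such guides should carry their modifications on the free spacer end.

Your new oligonucleotides, however, are DNA probes for fixed tissue. They have no direct repeat, need no protein partner, and find the transcript through base pairing alone. The core's 3′ format is standard for single-molecule FISH, so use it.

Pool the oligonucleotides, couple the dye's NHS ester to the amines, and purify the labeled material by HPLC. Choose binding sites outside the sequence occupied by the guide. Hybridize and wash by your normal protocol, checking that EGFP fluorescence survives. Include a no-probe sample for autofluorescence and an uninjected sample to show the normal transcript pattern. Finally, register the channels and ask whether the small green nuclear spots coincide with far-red signal.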